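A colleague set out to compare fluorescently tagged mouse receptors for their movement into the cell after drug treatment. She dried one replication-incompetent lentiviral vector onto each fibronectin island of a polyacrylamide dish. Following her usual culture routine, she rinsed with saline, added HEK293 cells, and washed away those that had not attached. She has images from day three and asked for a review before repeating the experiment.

I would remove both washes. Each can increase cross-contamination, possibly by dragging vector or weakly attached cells between islands, so one receptor's behaviour could be credited to another. Left alone, the vector mostly remains where it was printed.

Next time, put cells directly on the dried array, rest it for 30 minutes at room temperature, and transfer it smoothly to the incubator, keeping the seeding medium. The size of the washing penalty is unknown. Include blank islands and compare their fluorescent cell fraction under both routines, using dishes printed together.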